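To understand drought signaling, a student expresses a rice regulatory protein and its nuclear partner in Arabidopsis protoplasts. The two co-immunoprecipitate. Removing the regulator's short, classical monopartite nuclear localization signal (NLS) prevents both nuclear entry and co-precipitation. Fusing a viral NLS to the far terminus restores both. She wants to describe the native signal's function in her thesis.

Question 1: Has she shown that it serves only for import?

Answer: No. Even from far away, the added basic signal might replace it in binding, so that role remains unresolved.

Question 2: What should she do next?

Answer: She should change only the native four-residue core's third position, which importin tolerates, to alanine and separately to a milder residue. Without adding an NLS, she should repeat imaging and co-precipitation beside wild type and the deletion.

Question 3: Which outcome is informative?

Answer: Lost association despite nuclear localization implicates the motif beyond import. Retained association cannot exclude binding through its basic residues.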